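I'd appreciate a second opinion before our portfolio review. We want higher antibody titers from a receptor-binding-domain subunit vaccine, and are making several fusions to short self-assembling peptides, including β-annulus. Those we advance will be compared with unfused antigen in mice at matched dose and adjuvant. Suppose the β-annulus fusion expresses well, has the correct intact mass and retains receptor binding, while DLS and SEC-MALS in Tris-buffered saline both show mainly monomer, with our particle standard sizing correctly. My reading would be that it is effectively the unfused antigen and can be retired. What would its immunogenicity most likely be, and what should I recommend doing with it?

Correct mass and receptor binding make clipping or gross misfolding unlikely, and the particle standard argues against an instrument fault. SEC could pull apart a weak assembly by dilution, but DLS involves no column and is very sensitive to large particles. I believe the protein is mainly monomeric in that tube.

Does it stay that way in a mouse? The β-annulus peptide assembles through weak, cooperative contacts, so it can look inert below a threshold concentration and associate above it. Adsorption to an adjuvant, retention at the injection site and crowding by tissue proteins could all bring the copies close enough to recruit one another. Unfused RBD would meet the same conditions without an assembly motif, so matching dose and adjuvant doesn't make the two equivalent. Nor would I need tidy capsids, since small or irregular clusters can improve B cell receptor crosslinking and antigen retention.

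The bulky RBD might obstruct assembly everywhere, and I can't exclude that. But obstruction and being below threshold would give the same sizing result, so these data can't separate a dead construct from a useful one. Antibodies diverted to the scaffold worry me little with such a short peptide, which is one of its attractions over a large protein carrier. Meanwhile, this construct expresses well, and testing it costs one more group in a study already planned.

I lean toward titers above those of unfused RBD, with modest confidence in the direction and no sound basis for a fold change. I'm much surer that sizing in Tris-buffered saline is insufficient grounds for retirement. I would recommend advancing it into the matched mouse comparison, describing it as monomeric in buffer, and letting binding and neutralizing titers decide.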